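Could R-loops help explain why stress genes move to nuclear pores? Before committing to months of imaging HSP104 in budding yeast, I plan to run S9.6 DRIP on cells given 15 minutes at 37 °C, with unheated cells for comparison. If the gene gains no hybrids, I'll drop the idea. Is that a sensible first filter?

Make your filter R-ChIP: crosslink cells expressing tagged RNase H1, immunoprecipitate the enzyme and measure HSP104 by qPCR. Under your conditions this shows induced enrichment, whereas DRIP shows none, so your plan would probably overlook real hybrids.

R-ChIP reads enzyme occupancy. Require the increase over unheated cells to beat those with empty vector and a tagged hybrid-binding-deficient enzyme, since only the latter reveals nonspecific crosslinking. If it does, proceed to imaging, and include cells without the overexpressed enzyme, which can blunt R-loop-linked phenotypes.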